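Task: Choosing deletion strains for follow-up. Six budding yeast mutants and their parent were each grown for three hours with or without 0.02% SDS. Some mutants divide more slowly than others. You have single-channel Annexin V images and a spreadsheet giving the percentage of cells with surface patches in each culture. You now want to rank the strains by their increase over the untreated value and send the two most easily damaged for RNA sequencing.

These strains divide at different rates, yet the images contain no marker for old division sites. Bud scars expose phosphatidylserine without any treatment and could make tens of percent of cells positive. If SDS shifts the proportion of mothers differently among strains, your ranking will partly reflect that shift. Subtraction also misses new wounds on mothers that were already positive. The existing images cannot resolve this, so repeat the staining before ordering sequencing.

1. Grow SDS and mock cultures of every strain as before.
2. Digest in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature. Tune the time per strain to admit the probe while preserving scars.
3. Apply red Annexin V for 20 minutes, then Calcofluor white. Collect full-depth stacks in both channels.
4. Inspect the chitin beneath each patch. This step matters most: a ring is a scar and is excluded, whereas a spot marks a wound and stays in. Masking all chitin would erase real damage.
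5. Compute 100 × (cells with at least one non-scar patch) / (all cells scored), recording lysed and evenly stained cells separately. Rank strains by the rise over their own mock.
6. Verify that mock patches sit mainly on rings and added patches on spots. Scar staining has not been widely documented, so measure it in each mutant.
7. Test the leading candidates and the parent, undigested, for 15 minutes in DAPI medium containing nothing extra, SDS, 20 mM EGTA, or SDS plus EGTA. Strong entry only in the combination supports wounds that normally reseal.

Do not rank on DAPI with SDS alone, since calcium-dependent repair appears to hide most wounds. EGTA may add sensitivity, so its value is not an exact wounding rate either. Describe the final ranking as phosphatidylserine exposure outside scars, which need not capture every cell ever injured.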